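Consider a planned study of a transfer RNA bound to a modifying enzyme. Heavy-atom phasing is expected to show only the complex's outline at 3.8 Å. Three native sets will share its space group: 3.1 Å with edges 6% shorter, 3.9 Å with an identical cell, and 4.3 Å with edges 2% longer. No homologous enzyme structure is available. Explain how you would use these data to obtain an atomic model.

Model answer: The components of this assembly can move relative to one another, and the available lattices confine them to different degrees. Averaging between lattices needs enough difference to add information, but enough similarity for the densities to coincide. Too large a change can leave no single operator that fits.

The 3.1 Å form may have rocked the RNA against the enzyme, so averaging with it could obscure both. This is a suspicion carried over from multidomain proteins, where motion is itself only the probable cause of failure. The identical cell, meanwhile, would contribute little new phase information.

I would therefore begin with the 4.3 Å set, the closest that is usefully different. After density modification, I would mask the tentative protein and RNA helices and average, refining from the same placement relative to the symmetry axes. Improved connectivity would support the choice. I would then search the 3.1 Å data with separate density for the RNA and each enzyme domain, which should also expose any movement. If the combined solutions made every component interpretable, I would build and check Rfree.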